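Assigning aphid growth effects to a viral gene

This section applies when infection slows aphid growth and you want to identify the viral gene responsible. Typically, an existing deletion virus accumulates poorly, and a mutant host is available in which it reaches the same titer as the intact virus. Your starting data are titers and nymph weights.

1. Include mock, intact and deletion treatments in both normal and mutant hosts, because the mutation can change why growth falls while leaving weights alike.
2. Record phloem ingestion electrically, and measure growth after transfer to healthy plants, against matching mocks. Reduced ingestion with recovery indicates deterrence, whereas sustained ingestion without recovery indicates toxicity. Other outcomes are inconclusive.
3. Identify which treatment matches the mechanism of intact virus in normal hosts, since that is what needs explaining. If the deletion virus matches at restored titer, the gene is unnecessary as a trigger.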